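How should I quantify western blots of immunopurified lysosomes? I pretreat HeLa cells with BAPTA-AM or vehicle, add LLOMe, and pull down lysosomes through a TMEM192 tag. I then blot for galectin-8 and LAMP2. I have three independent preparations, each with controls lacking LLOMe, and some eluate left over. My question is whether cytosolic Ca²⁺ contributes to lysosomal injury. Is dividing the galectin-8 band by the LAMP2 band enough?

Your band arises when a membrane breaks, luminal glycans become exposed, and cytosolic galectin-8 moves onto the organelle. It therefore reflects both injury and recruitment. Although glycan binding needs no Ca²⁺, recruitment in cells can depend on Ca²⁺ escaping locally. BAPTA-AM could weaken the band without protecting anything, and dividing by LAMP2 cannot correct that.

Probe the remaining eluate for galectin-3, whose recruitment withstands chelation. Within each pretreatment, calculate galectin-3/LAMP2 with LLOMe minus galectin-3/LAMP2 without it, keeping the bands in the linear range. Compare those increases, paired by preparation. Present galectin-8 as a separate response, and add equimolar EGTA-AM next time to see whether slower buffering spares it.

This dependence has not been established for LLOMe, so also co-stain intact cells and segment each galectin independently. Galectin-3-positive lysosomes that lose galectin-8 under BAPTA-AM suggest a recruitment failure.

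Galectin-3 mainly reports extensive injury, so an unchanged band leaves small lesions unresolved. Follow the escape of preloaded dextran to examine those, or to confirm protection if both bands weaken.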